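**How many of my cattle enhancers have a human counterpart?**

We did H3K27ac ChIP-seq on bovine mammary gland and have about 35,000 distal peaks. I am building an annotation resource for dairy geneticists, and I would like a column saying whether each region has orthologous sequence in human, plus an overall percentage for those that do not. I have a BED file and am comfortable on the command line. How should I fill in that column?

The usual approach is to run liftOver and mark everything unmapped as non-alignable, but that puts too many regions in the category. "Deleted" only tells you that those particular chains lack the region. Pipelines differ in how they anchor and filter matches, so another alignment will often contain it, whereas loosening minMatch just searches the same chains again.

Use two sources and require both to fail.

1. Get the cattle-to-human chains and a separately constructed multispecies alignment containing both species, such as Ensembl EPO for mammals. Avoid one assembled from those same chains, since it inherits their omissions. Convert coordinates wherever assembly versions differ.
2. Run liftOver with `-minMatch=0.1`.
3. Look up all your peaks in the multispecies alignment. Accept any with at least one base opposite a human base rather than a gap.
4. Enter "alignable" when either source succeeds, and "not alignable by either method" otherwise. Your percentage is 100 × [1 − (A + B − C)/N], where A and B are the two success counts, C is their overlap, and N is all peaks.
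5. Make a two-by-two table of success and failure for the sources. Do this even if their mapping rates match, because they can reach the same rate with different regions.
6. Verify that shared placements agree, and inspect the order of neighboring genes for a sample of rescues, since a union also collects false alignments. Repeat any downstream comparison with more aligned bases required.

If you later add human H3K27ac data, keep regions that align but lack the mark separate from those that do not align.

At distances like human to mouse, the non-alignable group may shrink by about half. That estimate has little validation and may not carry over to cattle enhancers, so let your own table supply the number. If you can only run liftOver, label its failures "not mapped by liftOver" and say that they probably overstate non-alignable sequence.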